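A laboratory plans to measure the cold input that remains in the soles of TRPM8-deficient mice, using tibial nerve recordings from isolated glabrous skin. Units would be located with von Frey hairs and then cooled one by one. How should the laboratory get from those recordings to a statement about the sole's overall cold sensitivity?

Begin with what reaches the dataset. A fiber counts only if it is found mechanically and then responds from the chosen baseline. In the saphenous nerve of these mice, that route can miss fast-adapting, mechanosensitive fibers with around three times the usual cold discharge. A similar loss is worth anticipating in the tibial nerve.

A sample cannot show what it left out, so a second route must find fibers by cold itself. Move ice slowly over the corium, without contact, and listen for immediate, brisk firing. To make the routes comparable, apply both to the same filaments at 33–35°C.

Starting temperature must then be varied separately. Isolate each strong, adapting unit and cool it to about 7°C over 60 seconds from both 34°C and 30°C, counterbalancing the order. If the strong response fails from 30°C, replace any prevalence sample gathered there.

Finally, ice selects for responders, so adding its finds would bias a percentage. Express them as positive filaments per filament tested.

The laboratory should run this inexpensive check on its planned filaments before funding a second survey.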